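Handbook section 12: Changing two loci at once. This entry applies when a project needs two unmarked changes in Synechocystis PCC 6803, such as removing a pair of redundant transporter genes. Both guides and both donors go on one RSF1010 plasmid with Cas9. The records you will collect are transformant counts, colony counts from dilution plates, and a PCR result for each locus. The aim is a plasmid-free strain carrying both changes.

These counts reflect Cas9 activity at two stages. Leak before induction kills transformants. After induction, cutting kills unrepaired cells and favors those that have copied the donors into all of their roughly twenty chromosomes. Simply minimizing expression gives healthy plates with few finished edits.

1. Assemble Ptrc, its 5′ untranslated region, the constant region, riboswitch B and untagged Cas9, in order. This is the decisive step, because it combines sufficient output with low leak. Avoid PconII, which edits poorly, and riboswitch C, which is weak yet leaky. LacI and IPTG are unnecessary.
2. Give each guide a donor with arms of about 350 bp to direct repair.
3. Include PnrsB driving LVA-tagged MazF, since the vector otherwise persists. The tag limits early toxicity, and the host provides the nickel regulators.
4. Select without theophylline, beside a control lacking Cas9 expression. A shortage of transformants points to leak.
5. Bring three fresh colonies separately to an OD730 of 0.2, and plate fivefold dilutions with and without 0.25 mM theophylline. Extra inducer tends only to reduce survival. Slight killing points to weak cutting or escape mutations.
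6. At 10–14 days, test green, unbleached colonies for loss of both wild-type alleles. Restreak mixed colonies on inducer to finish segregation. Double edits range from uncommon to nearly universal, so pick generously.
7. Record yield as the surviving fraction times the doubly edited fraction, because either number alone can flatter a poor construct.
8. Replace a troublesome guide. If it cannot move, try LVA-tagged Cas9 when it is too strong, or E* with Ptrc carrying the BBa_J23104 −10 box when it is too weak.
9. Plate on nickel and verify plasmid loss, which occurs in very roughly half of colonies.

Experience covers only a few loci, so run the control for every new pair.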